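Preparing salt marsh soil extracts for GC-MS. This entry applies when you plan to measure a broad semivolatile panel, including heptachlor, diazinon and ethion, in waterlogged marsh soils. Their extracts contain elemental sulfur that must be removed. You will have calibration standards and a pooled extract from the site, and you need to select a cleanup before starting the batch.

Try coarse copper granules first, despite EPA 3660B's pesticide warning about copper powder. In clean solvent, granules leave roughly 80–90% of these three pesticides, and fewer semivolatiles recover poorly than with tetrabutylammonium (TBA) sulfite.

1. Activate 10–40 mesh copper (at least 99.9% pure) with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Omit nothing, because it is unknown which details matter.
2. Add half-teaspoon portions until fresh copper stops discoloring, since discoloration signals continuing reaction. Refrigerate overnight, and top up if more appears.

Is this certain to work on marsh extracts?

No. The recoveries are established for 1 ng/µL standards in isooctane, so validate before treating the batch.

3. Treat three aliquots spiked at working levels, plus an unspiked aliquot to subtract native residues and a blank to reveal plasticizers.
4. Allow for matrix in calibration, because enhanced response can mask losses.
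5. Inspect m/z 64 and 256 to verify sulfur removal.

Keep granules if recovery and removal are satisfactory. Otherwise, test TBA sulfite on fresh extract and use whichever performs better, counting the weakest analytes too.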